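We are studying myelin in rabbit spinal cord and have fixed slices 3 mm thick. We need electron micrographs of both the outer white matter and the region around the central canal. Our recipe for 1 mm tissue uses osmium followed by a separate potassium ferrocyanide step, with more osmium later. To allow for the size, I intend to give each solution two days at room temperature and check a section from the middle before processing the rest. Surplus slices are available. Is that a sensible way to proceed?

A check of the middle alone could approve a slice whose outer white matter has lost its stain, and you might later read that damage as abnormal myelin. Ferrocyanide can pull osmium from tissue, with the outermost layers affected first. Over very long periods at room temperature, the tissue itself can break up, so two days is a gamble.

Returning to a thin-sample time such as 90 minutes could leave a gradient. Multiplying by thickness squared, as one does for osmium, overlooks the washout. Even a 12-hour cap is unreliable: although damage has been described beyond that point, 17–22 hours at room temperature with osmium afterwards can produce uniform, strong contrast in 2 mm brain. Why labs differ is unresolved, and the modest evidence comes from brain, so cord needs its own check.

Should you have a protocol validated for comparable slices, keep its temperatures, rinses and later osmium exactly as written. Without one, do the following.

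1. Treat surplus slices with buffered 2% OsO4, and bisect one to establish that it has penetrated fully.
2. Move matched slices to buffered 2.5% potassium ferrocyanide at room temperature. Start with exposures of 1.5, 6, 12, 18 and 24 hours.
3. Optionally, follow one by X-ray projection about every minute, held still in a sealed vial of that solution. Correct for illumination and bath absorption, then graph absorption against depth over time. Monitor height, as a 2% contraction on all axes mimics about 6% more metal per volume.
4. Carry every slice through the same remaining steps, including the later osmium.
5. Most importantly, compare the surface with the deepest tissue by electron microscopy, whatever the X-rays show. Suspect excessive exposure if the border is pale or crumbly or vessels have pale surrounds. Suspect inadequate exposure if contrast is poor at the core.
6. Stain your study slices for the shortest time that shows membranes clearly in both the outer tracts and the canal region.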